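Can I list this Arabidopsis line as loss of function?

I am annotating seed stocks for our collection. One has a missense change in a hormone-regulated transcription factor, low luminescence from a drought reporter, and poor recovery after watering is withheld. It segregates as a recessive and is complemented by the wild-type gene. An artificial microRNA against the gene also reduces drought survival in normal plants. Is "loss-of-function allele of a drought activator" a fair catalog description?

People commonly assign that label from segregation, complementation and a similar knockdown phenotype, but those can also fit a protein that represses constantly. Some factors need a signal to change from repressor to activator. Plants suffer whether that factor is missing or cannot change over, and a normal copy may mask either defect.

Your most useful move is to introduce the microRNA into the missense line. Compare it with empty-vector and wild-type controls, confirm silencing, and record luminescence separately from recovery. If silencing raises luminescence, the altered protein is doing the damage. Drought tolerance need not return to normal.

Also obtain two independent nulls. Missense homozygotes and missense/null plants that both fare worse than null homozygotes indicate harmful activity. If they are never worse and silencing does not revert them, your allele label stands.

For the word "activator," assay several native targets in watered and droughted nulls and wild type. Lost induction supports a positive role without excluding repression when signaling is off.

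This caution rests on one worm gene, so test it in your plants. Meanwhile, catalog a recessive missense allele with its phenotypes.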